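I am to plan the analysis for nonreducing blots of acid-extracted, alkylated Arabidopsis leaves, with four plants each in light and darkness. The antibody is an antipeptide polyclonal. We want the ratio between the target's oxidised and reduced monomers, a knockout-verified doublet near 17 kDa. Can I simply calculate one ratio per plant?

I will be identifying species by migration, which overcounts whenever something else runs alongside. Reverse transcriptase assays suffer this way when products copied from the wrong template match the intended length.

In unreduced leaf extract, the Rubisco large subunit can attract extra nonspecific signal and pass for a disulfide-linked target. That may well happen on my membranes. To distort my answer, though, it must fall within a band that I measure. It runs at 50–55 kDa, and both of mine lie near 17.

So I will proceed normally: use unsaturated exposures, subtract local background, divide the faster band by the slower, and compare the four ratios from light with the four from darkness.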